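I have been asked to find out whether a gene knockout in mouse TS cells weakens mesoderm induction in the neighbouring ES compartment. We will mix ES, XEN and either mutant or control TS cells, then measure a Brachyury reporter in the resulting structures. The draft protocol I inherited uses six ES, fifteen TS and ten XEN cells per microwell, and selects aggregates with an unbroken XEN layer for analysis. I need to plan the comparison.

XEN adheres to ES more strongly than TS does, so the ES–TS interface depends on there being too few XEN cells to cover the ES cluster early. At ten per well, I could get beautifully coated ES balls with TS stranded outside. Our selection rule would accept them, and I might read a dark reporter as failed signalling when the tissues never met. Extra culture is unlikely to rescue them, as sorting mostly finishes in a day.

I will hold ES and TS constant and try three, five, seven and ten XEN cells with both genotypes. Published experience is limited and labs disagree, so I need that check myself. I will also compare one-hour doublet contact angles, in case the knockout weakens ES–TS adhesion.

After staining all three lineages on days 1 and 3, I will pick one dose, probably near five, that preserves contact and eventually coats both compartments. Then I will report assembly frequency for each genotype separately from reporter activity in correctly assembled structures. Since only a minority will qualify, I should seed plenty of wells.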